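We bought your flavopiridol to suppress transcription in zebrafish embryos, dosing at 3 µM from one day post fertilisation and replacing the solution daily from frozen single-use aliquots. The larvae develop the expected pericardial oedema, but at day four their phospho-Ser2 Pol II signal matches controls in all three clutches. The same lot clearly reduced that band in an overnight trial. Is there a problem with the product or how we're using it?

The product is very unlikely to be at fault, since this lot worked overnight and daily changes from single-use aliquots make degradation improbable. Our best bet is that the larvae have adapted, as Ser2 phosphorylation can fall and then recover by day four despite daily dosing. The cause is uncertain. Feedback may raise Cdk9 protein or release more active P-TEFb from its inactive pool, and other kinases such as CDK12 also phosphorylate Ser2. The oedema doesn't show continuing inhibition, because it can persist from early damage and is also a common nonspecific response.

Older larvae also have less permeable skin and more capacity to metabolise and export drugs, so 3 µM may no longer be enough. And flavopiridol is reversible, so Ser2 phosphorylation can return during rinsing and sorting in drug-free water, or late in the dosing interval.

To separate these, give previously untreated day four siblings 3 or 10 µM for four hours. Alongside them, collect continuously treated larvae just before and four hours after a solution change, with stage-matched DMSO controls and your overnight condition as a positive control. Pool about 20 larvae per sample, keep drug in the rinses, and snap-freeze immediately.

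If new larvae respond at 3 µM but continuously treated ones don't, they have adapted, and a short pulse at the stage of interest is the better design. That is also our fallback generally, since days of transcriptional inhibition cause many secondary effects. If the new larvae respond only at 10 µM, exposure is limiting, so titrate upwards while watching survival. If the continuously treated larvae respond only after the change, renew twice daily and allow at least 1 mL per larva.

To see when inhibition fades, collect protein and RNA a few hours after first dosing and then daily, comparing phospho-Ser2 and Cdk9 with same-age controls. Rising Cdk9 supports feedback but doesn't prove it. Judge effects on genes from the earliest samples with clearly reduced phospho-Ser2, because a transcript that falls early, such as gata4, can exceed control by day four.

Normalise to total Pol II and check that the blot isn't saturated, which could hide a partial reduction. Intron-targeted qPCR on DNase-treated RNA will show more directly whether transcription is suppressed. If the overnight positive control now fails too, prepare fresh stock and send us the lot number and blots.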